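See c-Jun on a blot of isolated mitochondria, and you might declare them contaminated with nuclei. Yet in some human cells this transcription factor also lives in mitochondria, so clean preparations show the band. Knowing where a marker is usually found doesn't tell you where else it occurs.

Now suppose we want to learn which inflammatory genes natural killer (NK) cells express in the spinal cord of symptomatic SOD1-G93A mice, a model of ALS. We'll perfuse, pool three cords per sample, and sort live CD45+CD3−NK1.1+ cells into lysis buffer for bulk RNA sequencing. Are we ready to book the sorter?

Again, one protein is vouching for identity far from where it earned its reputation, and anything else carrying it gets the same name. For c-Jun, read NK1.1; for mitochondria, read microglia and macrophages. Their transcripts would be credited to NK cells.

In this diseased cord, those myeloid cells can indeed be NK1.1-positive. Microglia upregulate its gene, Klrb1c, so don't count on better blocking. Labs disagree, so run a pilot first. Exclude CD45-intermediate CX3CR1+ microglia and CD45-high macrophages carrying F4/80, then require NKp46 and CD49b. See how much of the original gate survives, and sort only those cells as NK cells.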